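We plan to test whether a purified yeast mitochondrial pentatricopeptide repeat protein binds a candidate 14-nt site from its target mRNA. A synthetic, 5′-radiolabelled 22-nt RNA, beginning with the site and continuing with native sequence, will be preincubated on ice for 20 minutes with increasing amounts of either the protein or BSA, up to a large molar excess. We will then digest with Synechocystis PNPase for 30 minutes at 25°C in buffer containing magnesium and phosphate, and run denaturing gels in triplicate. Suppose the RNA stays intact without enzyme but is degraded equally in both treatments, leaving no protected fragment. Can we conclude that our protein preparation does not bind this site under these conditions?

We are reading binding through its ability to stop a 3′-to-5′ exonuclease, so we need to ask whether bound RNA could still disappear.

Let's start with the geometry. The label and the site are both at the 5′ end, so a protected fragment would remain visible. PNPase has only eight nucleotides to work with before reaching the site, and a bound protein might leave too little tail for it to engage. But that would preserve full-length RNA relative to BSA, which we don't see. The RNA's stability without enzyme argues against background degradation, and triplicates make a handling accident unlikely. Our protein could be misfolded, although a claim limited to this preparation already allows for that.

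Now we consider time. Protection requires the protein to hold its site against a processive enzyme for much of a 30-minute digestion. If a specific complex lasts, say, a minute at 25°C, each RNA will be exposed many times, and every capture by PNPase can destroy it irreversibly. Excess protein speeds rebinding but does not lengthen the life of a complex, and an enzyme already engaged on the tail is well placed to win that race. Moreover, a large excess over trace RNA need not exceed the dissociation constant. Preincubation on ice solves neither problem, and PNPase might simply displace the protein as it advances.

Some pentatricopeptide repeat proteins are excellent exonuclease barriers, but we have no evidence that this one is. A protein that binds its site to regulate translation, for example, could give exactly our gel.

So we can conclude only that the preparation does not detectably protect this RNA from PNPase, and calling it a nonbinder carries a substantial risk of a false negative. We should measure binding directly, with an equilibrium titration such as fluorescence anisotropy in the same buffer at 25°C without PNPase, using a scrambled-site RNA to judge specificity.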